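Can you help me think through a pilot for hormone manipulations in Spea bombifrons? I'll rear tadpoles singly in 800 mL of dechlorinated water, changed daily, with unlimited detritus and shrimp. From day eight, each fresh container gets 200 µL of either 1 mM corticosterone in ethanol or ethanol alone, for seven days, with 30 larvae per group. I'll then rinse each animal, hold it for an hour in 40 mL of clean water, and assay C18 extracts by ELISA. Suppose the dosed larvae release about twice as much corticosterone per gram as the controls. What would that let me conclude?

Adding 200 µL to 800 mL is a 4,000-fold dilution, giving 250 nM corticosterone and 0.025% ethanol. Could the ethanol itself stress the larvae enough to distort the comparison? At roughly 4 mM, it is far below the levels near 1% that commonly disturb amphibian development, and daily water changes prevent accumulation. Both groups also receive the same amount, so it could explain the difference only through a strong interaction with the hormone, which is implausible at this dose.

The rinse removes adhering dosing water, and the hour in clean water samples hormone leaving the animal across its gills and skin and in its excreta. That includes absorbed corticosterone as well as the larva's own, which is appropriate for checking delivery. Thirty individually housed larvae per group should readily resolve a twofold difference.

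You could conclude that the manipulation worked: seven days at 250 nM raised the larvae's corticosterone, roughly doubling mass-specific release relative to vehicle controls. That makes it a reasonable dose for your main experiments.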